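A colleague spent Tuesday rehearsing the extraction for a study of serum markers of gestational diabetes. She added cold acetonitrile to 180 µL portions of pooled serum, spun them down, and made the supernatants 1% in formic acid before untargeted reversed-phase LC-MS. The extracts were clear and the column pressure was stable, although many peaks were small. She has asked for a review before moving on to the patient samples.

The acid is going in too late. Metabolites attached to proteins have probably already left in the pellet, and acidifying the supernatant does not bring their signal back. She should mix 20 µL of 10% formic acid into each 180 µL of serum, hold it briefly on ice, and only then add 800 µL of cold acetonitrile. The serum needs the full 1%, as less is insufficient. Peaks should grow in both polarities, with better agreement mostly in positive mode. Since this rests on limited evidence, she should compare five pooled replicates of each preparation first.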